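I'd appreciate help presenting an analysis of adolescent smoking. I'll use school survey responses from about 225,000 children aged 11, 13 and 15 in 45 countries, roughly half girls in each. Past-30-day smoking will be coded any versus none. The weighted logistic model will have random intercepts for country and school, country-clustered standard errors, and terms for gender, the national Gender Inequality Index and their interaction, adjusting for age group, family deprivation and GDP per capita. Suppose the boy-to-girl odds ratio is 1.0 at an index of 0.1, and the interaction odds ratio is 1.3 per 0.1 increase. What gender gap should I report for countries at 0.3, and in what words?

Let's put the arithmetic on the board first. Going from 0.1 to 0.3 is two steps of 0.1, and odds ratios multiply, so we have 1.0 × 1.3 × 1.3 = 1.69.

Now, could unmeasured national differences in substance use manufacture that interaction? Random intercepts assume those differences are unrelated to the predictors, which may well be false and could bias the index's main effect. But our interaction rests on comparing boys with girls within each country. Anything raising both sexes' log odds equally drops out of that comparison. With about 5,000 children per country and near-even gender splits, each baseline is well estimated and very little can leak into the interaction. To explain 1.69, a national factor would have to affect boys and girls differently. That would still be a real gender gap, though it limits what we can say about its cause.

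We might also worry that gaps vary between countries beyond what the index predicts. That mainly affects precision, and our country-clustered errors allow for it reasonably with 45 countries.

So we report about 1.7: "In countries with a Gender Inequality Index of 0.3, boys had an estimated 1.69 times the odds of past-30-day smoking compared with girls, adjusting for age, family deprivation and GDP per capita, whereas the odds were equal at an index of 0.1." We can get the confidence interval by recentring the index at 0.3 and reading off the gender term. We should say "69% higher odds", avoid "69% more likely", and add predicted prevalences for each gender.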